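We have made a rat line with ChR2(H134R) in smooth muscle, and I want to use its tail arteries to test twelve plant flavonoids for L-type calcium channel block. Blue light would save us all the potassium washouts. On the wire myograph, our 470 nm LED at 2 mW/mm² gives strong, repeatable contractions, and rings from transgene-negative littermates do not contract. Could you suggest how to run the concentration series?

First find a light level at which nifedipine abolishes contraction. At 2 mW/mm², even a perfect blocker could look feeble, apparently because ChR2 itself admits enough calcium to bypass L-type channels. Bright light can also alkalinize these cells. Your negative littermates reveal neither effect.

Measure irradiance at the ring, then record seven-minute plateaus from 0.01 to 7 mW/mm², mostly below 0.2. Repeat in 1 µM nifedipine, checking that it nearly eliminates KCl contraction. Fit each series to T = Tmax/[1 + (EL50/I)^s], with intensity I, half-maximal intensity EL50, and slope s. Find the highest intensity where 1 − T(nifedipine)/T(control) is at least 0.95, and work below it, even if only a third of maximal force remains. Exceed 0.1 mW/mm² only after verifying stable intracellular pH. That figure comes from mouse aorta, so your rats need their own calibration.

Run the flavonoids on fresh rings alongside nifedipine, dimming further if that control leaves substantial force. Check that they tolerate blue light, and confirm hits with calcium current recordings.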